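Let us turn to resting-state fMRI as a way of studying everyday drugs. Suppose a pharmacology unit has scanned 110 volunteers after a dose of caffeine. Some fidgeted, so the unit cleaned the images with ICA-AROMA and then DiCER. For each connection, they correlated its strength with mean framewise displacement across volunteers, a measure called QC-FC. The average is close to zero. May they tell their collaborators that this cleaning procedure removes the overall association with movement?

That average arises from a chain that begins with random numbers. ICA's starting point changes which components get removed, and DiCER, working on the leftovers, amplifies the difference. A hundred or so volunteers won't cancel this out. Expect reruns to span something like a tenth in mean QC-FC, possibly crossing zero. Fixing the seed just freezes one accident. So run everything from ICA onward about ten times with different seeds, calculate QC-FC separately each time, and give your collaborators the mean and range. Evidence is limited, so trust the spread you measure yourselves.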